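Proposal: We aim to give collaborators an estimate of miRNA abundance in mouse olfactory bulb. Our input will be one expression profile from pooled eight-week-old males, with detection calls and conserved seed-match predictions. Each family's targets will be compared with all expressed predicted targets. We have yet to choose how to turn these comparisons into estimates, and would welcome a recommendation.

Review: Any conversion will work backwards from a response to a dose, so first ask where the response depends on the dose. Doses too small to produce a measurable response can't be put in order by it, however widely the readings happen to vary.

Here the dose is a miRNA and the response is depression of its targets. Many families with no shift are probably already too scarce to register. Sets that sit higher still tend to have long, GC-poor 3′UTRs, and may be high because of the genes they contain. A signed, continuous score would turn that excess into an unsupported claim of very low abundance.

I recommend a one-directional call. Lowered targets suggest abundance, whereas raised and unshifted targets go with similar miRNA levels. For families with more than 50 expressed targets, test for lowering with one-sided Wilcoxon and Welch tests on log expression, using p < 0.1. Also divide the number of targets below the background median by the number above, and take a similar number of top families. Call those supported by two or more methods "possibly abundant", since this is a permissive screen. Give every other family the same entry, "no detected repression", however high its targets lie.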